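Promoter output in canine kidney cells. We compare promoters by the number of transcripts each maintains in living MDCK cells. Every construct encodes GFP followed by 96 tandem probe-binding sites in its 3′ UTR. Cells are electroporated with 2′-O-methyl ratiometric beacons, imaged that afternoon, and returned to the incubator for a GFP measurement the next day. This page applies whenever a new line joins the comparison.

1. Load a series from 0.05 to 5 µM, plus a mock electroporation without probe. Choosing by brightness is unsafe because these beacons can raise their target's mRNA and protein, making a promoter look stronger.

2. Fix some cells at 5 hours, perform coding-region single-molecule FISH, and match independently detected spots in three dimensions. Calculate matched/FISH spots to reveal misses and matched/beacon spots to reveal spurious detections. Note where detection levels off.

3. Compare each dose with the mock by quantitative RT-PCR and GFP flow cytometry at 24 hours and at imaging time. Never skip this step, because FISH counts any extra transcripts too and will agree with an inflated count.

4. Adopt the lowest plateau dose that changes neither measurement. Expect roughly 0.4-0.8 µM, whereas about 1.6 µM upward can raise expression in susceptible cells. These guides rest on little evidence, so step 3 decides for MDCK.

5. Count between 30 minutes and 5 hours after loading, because by the next day you may miss about half the transcripts.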